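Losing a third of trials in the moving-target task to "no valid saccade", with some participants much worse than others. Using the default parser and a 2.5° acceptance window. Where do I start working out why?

My best bet is that the acceptance window is rejecting good saccades. Plot about 20 rejected trials each from your best and worst participants, overlaying raw gaze, target position and parser events, and look for these patterns:

- If a clean saccade lands just outside, check that the window follows the target's position at landing. At 20°/s, a target moves 4° during a 200 ms latency. Also check whether 2.5° means radius or diameter.
- If a saccade is visible but mislabelled, pursuit may be confusing the parser, or your script may be picking a microsaccade. Redetect offline, starting at 30°/s above pursuit velocity with a 1° minimum amplitude.
- If gaze is offset during fixation, noisy or missing, recalibrate and check pupil thresholds, glasses and eyelids.
- If saccades come too early or late, randomise the foreperiod, add practice and check your deadline.
- If people pursue without a saccade, the target may be stepping back and crossing fixation after about 200 ms. Change its starting position.
- If your target circles fixation, look for landings inside the orbit, since saccades fall increasingly short as it speeds up. Keep those trials and plot amplitude against speed. If you need accurate landings, try a rough ceiling of 20°/s along the path.

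Log a separate code for each failure and tally by participant and speed. If it stays unclear, accept the first sizeable saccade towards the target between 80 and 600 ms and score accuracy offline. That may recover existing trials, and it avoids trimming away the errors you want to measure.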